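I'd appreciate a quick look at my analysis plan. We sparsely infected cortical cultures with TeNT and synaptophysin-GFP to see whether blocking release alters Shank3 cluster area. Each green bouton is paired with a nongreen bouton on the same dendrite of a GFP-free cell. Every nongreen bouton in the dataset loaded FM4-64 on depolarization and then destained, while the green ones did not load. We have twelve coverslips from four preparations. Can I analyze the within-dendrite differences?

Your FM4-64 data show that each control bouton recycles vesicles, and that settles it. Neighbors become misleading when they are chosen only for lacking GFP, since undetectably low expression can still cleave VAMP2. That would call for reporter-only sister cultures, but your controls demonstrably work.

Go ahead with the paired analysis. Subtract each neighbor's Shank3 area from that of its silenced partner, average the differences per coverslip, and estimate the mean and its confidence interval with preparation as a random effect. Your pairing also holds the postsynaptic cell and surrounding network constant.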